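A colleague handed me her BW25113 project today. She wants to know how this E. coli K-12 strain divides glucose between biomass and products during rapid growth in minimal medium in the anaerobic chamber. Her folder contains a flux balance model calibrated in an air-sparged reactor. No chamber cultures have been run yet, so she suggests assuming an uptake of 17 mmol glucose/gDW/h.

A quick run with oxygen closed would send too much carbon into products and could underpredict growth by a third to a half. The model would still be paying aerobic ATP maintenance, which reaches around 70 mmol/gDW/h in fast growth. That figure is a fitting residual, probably inflated partly by optimistic respiratory yields. Under fermentation I should expect around 20, with hardly any dependence on growth rate.

With nothing to fit yet, I'll set the maintenance reaction's lower bound to 20 and take growth-associated maintenance to about zero. That means changing ATP, water, ADP, phosphate and protons together while keeping building-block ATP. The 20 already covers protein polymerization, so I mustn't stack it on the old growth cost. I'll vary both settings and give her a range.

At about 2.5 ATP per glucose, maintenance alone takes 8 mmol glucose/gDW/h. Her 17 clears that, but I won't trust these settings at low uptake. Findings differ between labs, so I'll check the predicted acetate, ethanol and formate against her first cultures.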